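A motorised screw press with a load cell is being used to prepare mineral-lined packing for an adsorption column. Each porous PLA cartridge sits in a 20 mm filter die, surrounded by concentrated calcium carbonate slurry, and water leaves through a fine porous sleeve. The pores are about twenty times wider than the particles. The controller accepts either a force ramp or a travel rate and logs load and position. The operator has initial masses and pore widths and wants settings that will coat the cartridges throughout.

Most people would first ramp the force gently, assuming that the final load determines how much mineral enters. To see why this falls short, consider where the mass gain comes from.

Particles reach the interior only while the slurry flows. If it contains a solid mass S and a water mass W, losing water of mass w raises its solids fraction to S/(S + W − w). A concentrated slurry stiffens sharply as that fraction rises.

Drainage takes time, and a stroke of length L at speed v allows t = L/v. For 10 mm, that is five minutes at 2 mm/min but four seconds at 150 mm/min. A slow ram can therefore end up loading a stiff cake outside the cartridge, while the load cell reads exactly the intended force. Uptake should rise with speed, then level off once filling outruns drainage. This gives the procedure.

1. Find the yield load of a spare and select a lower target. Nominal pressure is force divided by bore area, here 314 mm².
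2. Add enough slurry to fill and cover the cartridge. Select travel control and run at 100–200 mm/min right up to the target, then stop. Correct any overshoot on a spare by triggering earlier.
3. Keep the surrounding cake as a support and heat just above the calorimetric melting peak. For a 150 °C peak, use 155 °C for 45 minutes, since longer heating constricts the pores.
4. Cool the cartridge, sonicate it for 30 minutes in water, and dry it.
5. Compute coating fraction as gain/final mass and thickness as (initial pore width − final pore width)/2. Estimate interior coverage from thresholded electron micrographs of a section.

The drainage argument is a hypothesis with thin experimental support, and this sleeve may shift the speed required. Repeat at several speeds with force and heating unchanged, and select one on the mass-gain plateau.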